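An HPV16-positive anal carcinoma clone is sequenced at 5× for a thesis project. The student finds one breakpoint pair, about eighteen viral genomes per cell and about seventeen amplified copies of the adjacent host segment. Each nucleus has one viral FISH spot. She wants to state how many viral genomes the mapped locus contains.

**Can she answer eighteen?**

She cannot yet. Despite matching counts, a virus-only array could share the spot, with its two host junctions unsequenced.

**How should she divide the copies?**

She should probe a single-cutter Southern blot for virus. Alternating repeats give junction bands, whereas tandem virus or episomes give 7.9 kb bands. Eighteen times the junction bands' signal fraction estimates the mapped array.

**What confirms the division?**

Fiber-FISH with viral and flanking probes distinguishes alternating from continuous arrays. She must score all virus-positive fibers and compare the highest alternating counts with her estimate.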